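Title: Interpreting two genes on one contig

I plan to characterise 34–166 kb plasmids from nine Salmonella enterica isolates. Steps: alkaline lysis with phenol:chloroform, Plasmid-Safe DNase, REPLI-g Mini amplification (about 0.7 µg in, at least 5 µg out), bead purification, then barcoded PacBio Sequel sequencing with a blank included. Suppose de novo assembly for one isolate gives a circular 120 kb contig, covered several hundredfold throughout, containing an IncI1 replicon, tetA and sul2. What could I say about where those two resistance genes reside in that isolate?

If this assignment turned out wrong despite a clean blank, the likely culprit would be a false join between the resistance genes and the IncI1 backbone, which a blank cannot reveal. Phi29 amplification does create chimeras, so that is the first step to consider. However, your amplification is modest, roughly sevenfold at the stated minimum yield, and starts from a huge number of molecules. Chimeras arise at scattered positions and are mostly local inversions. To mislead you, the same false junction would have to dominate several hundred reads while the true junction went missing, which is very unlikely. Point mutations matter even less, because phi29 proofreads and its scattered errors disappear in the consensus.

The assembler could also merge two plasmids through a shared insertion sequence, since these genes often sit among mobile elements. That would require a repeat that the reads fail to span. Common insertion sequences are roughly 1–2 kb, well within ordinary Sequel read lengths, and merged plasmids would often show a step in coverage. A closed circle with consistently deep coverage makes this unlikely too. You can check it in the existing data by looking for reads that run from each resistance region into unique backbone sequence.

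You could therefore say that tetA and sul2 reside together on a circular IncI1 plasmid of about 120 kb in that isolate, and would be expected to travel together if it transfers. Because your preparation deliberately removes chromosomal DNA, you cannot say that these are the only copies in the cell. Actual transfer and expressed resistance would need mating and susceptibility tests, but the plasmid location is well supported by the sequence.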